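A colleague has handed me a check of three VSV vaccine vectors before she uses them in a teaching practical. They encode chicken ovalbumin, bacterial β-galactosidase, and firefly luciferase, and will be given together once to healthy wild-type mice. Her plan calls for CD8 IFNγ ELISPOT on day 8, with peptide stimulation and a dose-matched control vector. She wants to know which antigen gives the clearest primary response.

Do I need a later harvest? I would for pooled VSV vectors encoding self-antigens in tumor-bearing mice, where CD8 responses can be undetectable ten days after dosing and emerge by day 30. But all three proteins here are foreign, and these mice have no tumors. I expect ordinary expansion, a peak at around a week, and then contraction. Day 8 fits her question. I'll run it as written, subtract unstimulated wells, express counts per million CD8 cells, and pick the antigen that most clearly exceeds the vector control.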